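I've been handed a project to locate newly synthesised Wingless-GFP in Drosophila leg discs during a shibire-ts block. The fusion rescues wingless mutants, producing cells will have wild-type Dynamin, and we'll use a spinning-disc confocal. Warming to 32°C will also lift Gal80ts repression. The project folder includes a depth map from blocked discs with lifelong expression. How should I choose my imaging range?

People usually ask whether the tag cripples the protein, but the rescue answers that well enough for this job.

The map, though, describes tissue that was full before uptake stopped, and mine will only begin filling then. A block acts on whatever is present. Residents may move, and a large burden may settle differently from a small one, so the brightest zone need not be where new arrivals go.

If established Wingless shapes that map, cropping to its peak could make me underestimate the new protein or assign it to the wrong surface.

This is a real problem for Hedgehog in wing discs. Under a block, constitutively expressed protein accumulates on basal membranes, whereas simultaneously induced protein forms apically biased puncta without that buildup. The explanation is uncertain, and for Wingless in the leg I have only a suspicion, with no grounds for assuming the same direction.

I'll compare the two histories directly, giving induced and constitutive discs the same eight-hour block, with uninduced and unblocked controls. All will get full-depth stacks, lumen included, at about 0.5 µm spacing. XZ views should reveal whether the distributions differ, and I'll narrow the range only if the induced discs themselves justify it.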